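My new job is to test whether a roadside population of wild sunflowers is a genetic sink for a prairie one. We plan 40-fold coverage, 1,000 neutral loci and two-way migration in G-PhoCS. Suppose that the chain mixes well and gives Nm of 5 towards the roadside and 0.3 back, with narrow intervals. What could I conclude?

Miscalled heterozygotes are the usual worry, but that coverage should make them rare.

I'm more struck that all the confidence would come from one run. Samples with a shared origin can agree while sharing an error. Reads from one RNA library can consistently show uridine at the start of poly(A) tails where other methods find little, for unknown reasons.

My posterior draws are like those reads. Above Nm of about 1, G-PhoCS estimates can change size and swap direction on rerunning, probably owing to near-panmixia. My sink might become a source, and even the 0.3 is suspect.

To claim more than heavy exchange, I'd need at least three differently seeded chains that agree, plus matched, replicated simulations that recover one-way flow and leave symmetric flow symmetric. From this run alone, I'd report high gene flow of unresolved direction.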